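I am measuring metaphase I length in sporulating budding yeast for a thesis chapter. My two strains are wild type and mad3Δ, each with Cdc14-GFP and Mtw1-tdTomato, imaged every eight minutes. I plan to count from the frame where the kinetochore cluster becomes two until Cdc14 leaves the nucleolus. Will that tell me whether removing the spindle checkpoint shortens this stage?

Yes, it will. Cdc14 becomes a misleading anaphase I marker in mad1Δ and mad2Δ, where it often comes out before the kinetochores split and bulk Rec8 loss is needed instead. Your mutant is mad3Δ, which preserves the normal sequence, as does your control.

Go ahead with the movies you have. For each cell, subtract the time of kinetochore splitting from the time of Cdc14 release, using identical scoring criteria for both strains. Then compare the two distributions of durations. You have no need to build another reporter strain.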